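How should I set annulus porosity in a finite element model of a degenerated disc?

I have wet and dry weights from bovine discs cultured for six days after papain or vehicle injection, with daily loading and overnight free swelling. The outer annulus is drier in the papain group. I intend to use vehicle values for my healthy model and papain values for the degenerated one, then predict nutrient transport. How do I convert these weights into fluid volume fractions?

Use fluid fraction = (w/ρw)/[w/ρw + (1 − w)/ρs], where w = (wet − dry)/wet, and ρw and ρs are the water and solid densities. But check your healthy reference first. Vehicle outer annulus can swell beyond its fresh hydration in culture while papain tissue stays near native. Your simulation could then attribute the effects of control swelling to degeneration.

Run a batch with each animal's discs randomized to day 0, vehicle and papain. Sample day 0 at dissection, standardize washing, and harvest cultures at the same loading phase. Estimate all three pairwise differences by region, accounting for animal and adjusting the intervals for multiple comparisons.

Build the healthy model from day 0. Lower the degenerated annulus porosity only by the amount that papain falls below that baseline. If their difference interval fits within a margin chosen in advance, keep native porosity, without assuming the matrix is undamaged.

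The swelling is not well established and labs get differing results, so let your own vehicle-minus-fresh estimate show whether it applies.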